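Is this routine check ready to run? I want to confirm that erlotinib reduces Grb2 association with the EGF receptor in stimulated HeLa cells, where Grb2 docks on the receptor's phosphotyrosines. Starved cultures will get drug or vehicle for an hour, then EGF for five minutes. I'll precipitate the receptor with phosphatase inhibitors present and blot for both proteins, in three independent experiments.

Whenever an inhibitor precedes a stimulus, I ask which way the stimulus pushes the complex. If it pulls the partners apart, inhibition can leave more of them together. That happens in KSR1-overexpressing fibroblasts, where CGS9343B keeps EGF from detaching calmodulin from KSR1.

Your complex runs the other way. Grb2 needs phosphotyrosines, which are scarce on the resting receptor and appear when EGF activates its kinase. Stimulation builds this interaction, so blocking the kinase should reduce it, just as you expect.

Go ahead as written. Keep the EGF exposure equal across dishes, divide Grb2 by precipitated receptor, and compare drug with vehicle within each experiment. A lower ratio can be read in the ordinary way, as reduced association.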